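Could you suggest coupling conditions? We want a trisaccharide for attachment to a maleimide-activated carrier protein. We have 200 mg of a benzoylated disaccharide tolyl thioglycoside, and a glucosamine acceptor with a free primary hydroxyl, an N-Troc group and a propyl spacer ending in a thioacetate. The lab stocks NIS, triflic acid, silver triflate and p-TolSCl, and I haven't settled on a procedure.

Before choosing a bottle, ask whether the atom you need to activate also occurs somewhere you need left alone. Activators recognise chemical character, so a similar site elsewhere may react, however far it lies from the intended bond.

All your promoter options work by attacking sulfur, and your spacer ends in sulfur. Adding them to both sugars together risks spending your stock for very little trisaccharide.

Thioacetates look too unreactive to matter, yet premixed couplings of this kind can fail with either NIS/TfOH or p-TolSCl/AgOTf, probably through attack on the thioester. Letting the donor consume the promoter first can give around 70%. The evidence is narrow, so pilot this with a small portion:

Stir the donor alone at 0.1 M in dry dichloromethane with activated 4 Å sieves for 30 minutes. Cool to −78 °C and add 3 equivalents of AgOTf in 1:1 ether/dichloromethane. After five minutes, add 1.0 equivalent of p-TolSCl by microsyringe, avoiding any excess. Its colour should fade in seconds, and TLC should show no donor within about ten minutes.

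Only then run 0.9 equivalent of acceptor solution slowly down the cold wall. Warm to −20 °C over an hour, and quench with diisopropylethylamine once the acceptor is gone.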